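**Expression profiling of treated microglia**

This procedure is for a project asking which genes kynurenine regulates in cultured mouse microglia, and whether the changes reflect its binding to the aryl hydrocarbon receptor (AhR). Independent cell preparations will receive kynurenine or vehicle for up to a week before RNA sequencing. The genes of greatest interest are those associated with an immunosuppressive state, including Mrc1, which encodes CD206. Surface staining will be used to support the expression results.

Most people would sequence one harvest and assign every change to AhR. That risks missing a late response and misreading its origin. In GM-CSF-grown mouse M2 macrophages, kynurenine does little to CD206 until days 9–10, and the effect requires kynurenine 3-monooxygenase (KMO) and kynureninase. Microglia need their own check.

1. **Treat with vehicle, 20 µM kynurenine or 20 µM quinolinate.** Added quinolinate raises CD206 in microglia-derived cells, making it a useful comparison. If it is the product that carries kynurenine's effect, the two expression profiles should overlap, with kynurenine's appearing later.

2. **Run each treatment with and without UPF648.** Inhibiting KMO tests the need for conversion. The inhibitor-only wells reveal changes caused by the drug itself.

3. **Harvest at days 6–7 and days 9–10.** Stopping within the week could leave a responsive gene looking unaffected. Give each harvest its own vehicle controls, since expression drifts as cultures age.

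4. **Measure quinolinate in the medium.** Confirm that it accumulates after kynurenine treatment and that UPF648 lowers it. A response that survives an ineffective block tells you nothing about conversion. Keep spare wells for a later harvest in case accumulation is slow.

5. **Check viability and surface CD206 in parallel wells.** Dying cells can mimic a lost response. Do not substitute CD209, which quinolinate leaves unchanged in M2 macrophages. Add a CD8 suppression assay, at five T cells per macrophage-lineage cell, before describing the cultures as suppressive.

6. **Compare each treatment with its matched control.** Test whether the inhibitor changes the size of each gene's response. Where kynurenine loses its effect and quinolinate retains it, classify the response as dependent on conversion.

Submit RNA from both harvests, and take forward as candidates for direct AhR regulation only those genes whose kynurenine response withstands the verified block.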